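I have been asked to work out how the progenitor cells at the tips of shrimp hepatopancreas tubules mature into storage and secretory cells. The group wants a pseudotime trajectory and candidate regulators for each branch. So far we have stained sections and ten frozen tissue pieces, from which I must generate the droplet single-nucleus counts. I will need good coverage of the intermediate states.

Those counts come from nuclei that escape as the tissue thaws in buffer. Standard Tween-20 could wreck them, leaving me nothing to order in pseudotime, so I will exclude detergent.

I will thaw each piece on ice in 1 mL of 75 mM NaCl, 5 mM Tris (pH 7.5), 0.5 mM CaCl₂, 11 mM MgCl₂ and 0.01% BSA. After one minute of mincing and one of pipetting, I will remove debris at 40 µm, then 20 µm. With only qualitative evidence behind this, I will first inspect stained nuclei from an offcut.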